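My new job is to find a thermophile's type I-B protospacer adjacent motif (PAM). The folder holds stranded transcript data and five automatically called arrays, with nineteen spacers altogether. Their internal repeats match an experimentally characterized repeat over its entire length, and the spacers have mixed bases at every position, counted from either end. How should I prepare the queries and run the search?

Orientation is the obvious worry, but the transcripts will give me that directly. These are also borders inferred from few copies, which can leave constant sequence attached to variable pieces. In short arrays, probably through decay of the outer repeats, that can add mismatches to real targets and hide the PAM inside the apparent protospacer.

For that to happen, the called repeat must be missing bases, and those bases must recur at one end of the spacers. My repeats are complete and my spacer ends vary, so there is nothing to reassign.

I'll use the spacers as called and search phage and plasmid sequences, excluding CRISPR arrays. After extending hits to full length and filtering mismatches, I'll remove redundancy and plot ten bases on each side. A motif directly adjoining the 5′ end, supported by several independent spacers, will be my candidate for an interference assay.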